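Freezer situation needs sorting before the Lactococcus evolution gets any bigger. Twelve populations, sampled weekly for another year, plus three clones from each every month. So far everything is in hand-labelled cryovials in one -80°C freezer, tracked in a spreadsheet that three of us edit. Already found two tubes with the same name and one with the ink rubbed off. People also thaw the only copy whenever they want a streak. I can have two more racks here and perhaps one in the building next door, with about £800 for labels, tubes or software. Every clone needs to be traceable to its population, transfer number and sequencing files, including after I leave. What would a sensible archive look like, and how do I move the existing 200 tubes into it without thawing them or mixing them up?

I'd give every tube a unique printed ID, keep an untouched master separate from a working copy, and record everything in one database.

Check space first. You will add 624 population samples and 432 clones, or over 2,100 tubes in duplicate, and three ordinary racks may not hold that. Keep masters in cryovials, next door where possible, and make working copies only of clones and monthly populations. If space is still short, use 96-format screw-cap tubes.

1. Spend roughly £300 on a thermal-transfer printer, £150 on cryogenic labels and ribbon, £50 on a scanner and the rest on tubes. Get quotes, as tubes may overrun this. Include labels made for already frozen surfaces.
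2. Number tubes serially and never reuse a number. Print the barcode, ID, population, transfer and date.
3. Use your institution's inventory system, or eLabFTW if IT will host it. Otherwise, a protected spreadsheet with version history will do. Keep one list of samples (population, transfer, parent sample, sequencing accession or permanent path) and another of tubes (sample, role, box, position).
4. Streak by scraping frozen working stock on dry ice. Open masters only to make a new working copy.
5. Put the records and a one-page protocol under lab ownership, with a named successor.

For the existing tubes, test the labels on a frozen dummy overnight, then prepare labels, box maps and prechilled boxes. Work in pairs, one box at a time, on dry ice. One person photographs the old label, wipes off frost and relabels, while the other records the old name and scans the tube into position. Only one tube moves at a time. These become masters, with working copies grown when first needed.

Give the duplicates and the blank tube their own IDs, marked uncertain, and record their original positions and neighbours, which are your best clues. Sequencing may identify the population, but often won't settle the exact transfer.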